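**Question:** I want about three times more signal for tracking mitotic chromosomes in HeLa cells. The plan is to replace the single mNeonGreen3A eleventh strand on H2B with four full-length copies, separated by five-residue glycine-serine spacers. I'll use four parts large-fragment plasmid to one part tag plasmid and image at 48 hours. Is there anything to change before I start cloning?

**Best answer:** The usual worry is having too little partner for the extra sites, which your four-to-one ratio already addresses.

I'd look instead at multiplying a hydrophobic component and trusting the output to follow. Oily molecules can perform worse at high loading, sometimes because they collect into inactive clusters. Microbiologists meet the pattern when a greasy peptide inhibits bacteria on agar at a small dose but leaves no clear zone at a large one, though the cause there is unknown.

Your high loading is built into the chain. The repeats probably associate with each other at the expense of complementation, so expect roughly 1.3 times your present signal. You could easily decide that arrays aren't worth using.

Don't keep the full strand in each repeat. Its final aspartate and two methionines contribute little to the fold, and the methionines are predicted to join the sticky cluster. Remove all three, then try endings of one or two aspartates, with and without changing phenylalanine 12 to tyrosine. Screen these as H2B arrays against the native array, because a good single tag can repeat badly. A good four-copy version should roughly double your signal, so for threefold, test eight redesigned copies too and inspect bright cells for aggregates.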